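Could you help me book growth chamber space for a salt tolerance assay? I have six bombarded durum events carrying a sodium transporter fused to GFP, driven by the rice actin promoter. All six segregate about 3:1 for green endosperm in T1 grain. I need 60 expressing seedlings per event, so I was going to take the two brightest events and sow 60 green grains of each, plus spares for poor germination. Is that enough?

Check seedlings from all six events before booking. Green endosperm overpredicts seedling expression by roughly a tenth, and occasionally an event gives no expressing seedlings, despite a constitutive promoter. Your 3:1 ratios cannot exclude this, and silent plants could make the transporter look ineffective.

For each event, germinate embryo halves from about 30 green grains and some dark ones, tracking each individually. Divide 60 by the fraction of green grains giving green seedlings to get your sowing number. Trust that over my average, which has narrow support. Retain several events, and assay only fluorescent seedlings.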